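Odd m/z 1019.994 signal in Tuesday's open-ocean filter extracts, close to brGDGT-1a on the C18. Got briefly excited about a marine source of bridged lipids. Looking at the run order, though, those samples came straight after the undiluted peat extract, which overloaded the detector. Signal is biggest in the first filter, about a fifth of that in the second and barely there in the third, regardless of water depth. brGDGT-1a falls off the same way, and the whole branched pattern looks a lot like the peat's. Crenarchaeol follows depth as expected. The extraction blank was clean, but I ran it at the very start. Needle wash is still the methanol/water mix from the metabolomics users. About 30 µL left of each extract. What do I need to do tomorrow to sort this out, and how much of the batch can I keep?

This is almost certainly carryover from the peat. The signal decays with injection order, brGDGT-1a follows it, and methanol/water is too weak to wash tetraethers off the needle. The 1019.994 may well be real brGMGT-1a, which is common in peat. Your blank ran too early to test for this.

Tomorrow, change the needle wash to isopropanol, purge the wash line and lengthen the wash. Flush the loop, seat and column with your strongest isopropanol-rich eluent for about 30 minutes, watching the pressure, then run solvent blanks until they are clean at 1022.010 and 1019.994. Check the fix with the peat diluted 100-fold followed by a blank. If peaks persist, run the gradient with the injector bypassed. A clean trace points to the needle seat or rotor seal, while peaks mean the column needs more flushing.

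Only once the blanks are clean, reinject the three filters in reverse order with blanks between them. Use tapered inserts and about 5 µL, or Tuesday's volume if you can spare it, and check for evaporation first. If the signal vanishes, you're done. If it persists in the same vials, the needle may have contaminated them, so extract a spare filter portion with a fresh blank. I'd only revisit a marine source if it survives that.

You can keep most of the batch. Anything run before the peat is fine. Crenarchaeol should be usable throughout, but check GDGT-0 and the minor isoprenoids before calculating TEX86, because peat can contribute those too. Discard Tuesday's branched and bridged values for the first three filters and use the reruns, as subtracting carryover is too uncertain. Later samples are probably fine, but open-ocean brGDGTs are so scarce that I'd rerun the fourth as a check. In future, run peat diluted and last, with blanks after it.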